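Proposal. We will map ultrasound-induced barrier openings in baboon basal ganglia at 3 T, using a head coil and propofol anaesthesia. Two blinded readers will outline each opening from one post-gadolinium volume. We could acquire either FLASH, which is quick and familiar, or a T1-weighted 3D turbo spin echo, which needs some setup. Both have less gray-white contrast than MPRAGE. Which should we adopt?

Review. The options are being judged on their backgrounds, although the indicator itself will occupy both the region of interest and the channels feeding it. A plainer background makes both stand out. Separating them takes some property that they don't share, such as motion.

In these baboons, leaked gadolinium will be stationary and circulating gadolinium will be moving. FLASH shows both as bright. Your readers could agree closely while including the same vessels, and their agreement would lend credibility to oversized openings.

I favour the second option, specifically the variable-flip-angle version called T1-SPACE, because flowing blood loses signal along its echo train. Begin with TR 700 ms, TE about 6.4 ms and 0.5 mm isotropic voxels, taking the flip-angle schedule from the vendor's T1 preset.

This preference follows from the physics and limited macaque experience, without a direct test against FLASH, and other centres have had uneven success. Budget for early sessions with both sequences in alternating order. Adopt SPACE once large vessels are demonstrably dark and target foci stand clear of the mirrored region.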